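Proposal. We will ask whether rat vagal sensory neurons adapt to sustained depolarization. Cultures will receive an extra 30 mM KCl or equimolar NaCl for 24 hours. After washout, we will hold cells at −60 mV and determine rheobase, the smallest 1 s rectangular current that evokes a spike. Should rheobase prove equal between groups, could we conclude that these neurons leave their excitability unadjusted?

Review. Osmotic stress is the obvious objection, but the NaCl control answers it.

My concern is that normality would rest on a single undemanding task. Where a remnant can deliver the whole output, large losses go unseen. Ageing mouse ears can emit nearly normal sounds despite losing many of the hair cells thought to generate them, possibly because the survivors suffice.

Here, a remnant of sodium current may deliver the first spike, since a rectangular pulse leaves little time for inactivation. Equal rheobases could make you dismiss real adaptation. In mouse and human dorsal root ganglion neurons, sustained depolarization raises ramp rheobase with step rheobase mostly unchanged, probably because ramps allow that inactivation. Whether vagal neurons behave alike needs checking.

Please record both 1 s ramps and steps from each cell. Start with 10 pA increments and a 1 nA ramp limit, confirming that most controls fire below it. Retain cells that spike only to steps as censored at that limit, and compare their frequency between groups. Finally, count spikes during steps up to four times rheobase.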